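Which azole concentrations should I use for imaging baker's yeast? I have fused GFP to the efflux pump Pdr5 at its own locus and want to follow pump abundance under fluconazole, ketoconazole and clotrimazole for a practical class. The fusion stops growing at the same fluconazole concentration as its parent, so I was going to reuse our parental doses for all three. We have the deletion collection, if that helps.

Matching on fluconazole doesn't clear the other azoles, because a fusion can weaken resistance to just some members of a family. Take out the pdr5 deletion and determine minimum inhibitory concentrations for it, the parent and the fusion, in parallel twofold dilutions of all three drugs.

Falling short of the parent is tolerable for watching expression, as long as the fusion withstands much more of each azole than the deletion does. Otherwise, rebuild it. Pick imaging doses below the fusion's own inhibitory concentrations, confirm growth, and use untreated fusion cells as your baseline.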